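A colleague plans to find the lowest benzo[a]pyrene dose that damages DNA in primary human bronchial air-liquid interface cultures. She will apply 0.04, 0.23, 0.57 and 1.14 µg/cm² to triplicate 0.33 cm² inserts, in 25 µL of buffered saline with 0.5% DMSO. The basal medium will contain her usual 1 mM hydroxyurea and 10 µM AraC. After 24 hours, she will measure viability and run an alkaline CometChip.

The dosing is sound, but the basal medium needs changing. Her inhibitor concentrations come from monolayer work, and in this tissue they increase DNA damage in the vehicle group. She would be searching for a small response on top of an elevated baseline.

She should use 0.25 mM hydroxyurea and 2.5 µM AraC for the full exposure. That is enough to trap adduct repair as measurable breaks, adds no cytotoxicity by itself, and leaves controls at around 20% tail DNA. Going to zero would make all four doses look negative. Since some runs still have higher background, she needs concurrent vehicle inserts containing the same inhibitors.

She should expect no clear response at the two lower doses and an increase from about 0.57 µg/cm², although her donor's threshold may differ. The top dose is also cytotoxic with inhibitors present, so it should not carry the conclusion. If the donor is new to the lab, a short inhibitor titration should come first.

Approve the plan with both inhibitors reduced fourfold.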